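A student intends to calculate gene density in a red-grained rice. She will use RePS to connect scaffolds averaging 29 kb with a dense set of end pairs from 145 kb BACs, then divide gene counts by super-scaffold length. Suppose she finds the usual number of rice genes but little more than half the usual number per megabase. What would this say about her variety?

Most people would first try explaining this by expanded intergenic DNA.

1. What should she consider instead? Her denominator is probably inflated. In RePS rice assemblies, BACs five times the scaffold length can nearly double the span despite dense ends.
2. How can she tell? She should compare span, counting gaps, with an independent genome size, and inspect placement and local order.
3. What if it fails? She should first link scaffolds using a close, collinear relative's draft, taking order, orientation and approximate gaps but never bases, then add BACs and recalculate without borrowed gaps.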